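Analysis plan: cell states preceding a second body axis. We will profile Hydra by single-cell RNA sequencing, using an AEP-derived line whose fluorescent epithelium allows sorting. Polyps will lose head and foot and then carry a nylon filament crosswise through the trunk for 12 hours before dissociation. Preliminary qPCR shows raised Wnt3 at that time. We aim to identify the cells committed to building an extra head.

Before sequencing, wound the parental stock beside Basel and count ectopic tentacles on day four. Basel and 105 form ectopic heads after this injury, whereas AEP essentially does not. All three upregulate Wnt genes, so Wnt3-positive clusters cannot be labeled as committed cells. Evidence for the strain difference is limited, hence the pilot. If only Basel responds, sequence Basel and treat AEP profiles as wound responses. For any extension to aboral wounds, remove the oral half after 12 hours of lengthwise threading, because its regenerating end suppresses ectopic heads.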